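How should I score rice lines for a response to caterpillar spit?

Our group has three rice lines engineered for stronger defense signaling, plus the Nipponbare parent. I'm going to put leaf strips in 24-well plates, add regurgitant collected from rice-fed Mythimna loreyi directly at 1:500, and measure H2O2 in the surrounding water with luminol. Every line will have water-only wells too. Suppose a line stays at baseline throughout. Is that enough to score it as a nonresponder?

Luminol gives less light when crude oral secretions from rice-fed M. loreyi are present, even at 1:500 and even without plant material. Your readings will therefore reflect both what the leaf makes and what the secretions do to the assay, and staying at baseline is not enough to call a line a nonresponder.

Rice strips given crude secretions can show no detectable rise. There could be a real burst behind that, or the strips may just make little H2O2 at that dose. Your water wells can't decide between the two, because leaving out the secretions removes the trigger and the interference together.

The most useful change is to the material you add. Here is a workable procedure.

1. Load the secretions into dialysis tubing with a 3.5 kDa cut-off, dialyze, and keep the liquid inside.
2. Let strips from all four lines rest in sterile water.
3. Measure H2O2 before adding anything.
4. Give the treatment wells the dialyzed material at a final 1:100, and give each line's control wells water.
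5. Measure at one, three and five hours, then compare the lines' increases over their own controls.

This gives measurable H2O2 in rice engineered to be highly responsive and tells it apart from ordinary rice, which produces less. The dose is nominally five times your planned one, so it isn't settled how much of the benefit comes from dialysis itself.

To see whether a given preparation interferes, set up water containing 2 µM H2O2, with and without that preparation at its working dilution, and no strips. Read with luminol after five minutes. A drop in light means interference, whether from quenching or from loss of peroxide.

Run all four lines with the dialyzed material at 1:100, and score them for their response to the high-molecular-weight fraction.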